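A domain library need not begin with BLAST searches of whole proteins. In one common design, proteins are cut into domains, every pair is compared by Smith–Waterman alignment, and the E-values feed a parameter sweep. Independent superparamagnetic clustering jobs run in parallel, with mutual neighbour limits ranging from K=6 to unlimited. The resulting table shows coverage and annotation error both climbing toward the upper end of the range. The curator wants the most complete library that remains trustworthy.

Such a table invites the conclusion that the last domains recruited cannot be classified reliably. Each job, however, also reassigns the easy domains on a denser graph. Their deterioration can outweigh all mistakes among the recruits, most of which may be correctly placed. Picking one row of the table ties the extra coverage to that damage.

A sequential design separates the two. Drop pairs with E above 0.1, set d = −1/log10(E), and heat the K=2 system from near zero until all clusters melt. Collect the leaves, meaning clusters that melt without splitting into at least two subclusters of three or more domains. Fix their assignments and reduce each leaf to the member with the least total distance to its fellows. These representatives and the unassigned domains enter the K=6 round. Continue likewise through 20, 64 and unlimited neighbours, scoring representatives by their first placement and stopping when recruits become unreliable.

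The share of errors due to established members is not well characterised. Measure it by comparing two sweep jobs, scoring shared, gained and lost domains separately. Also compare each sequential round with the sweep, because better coverage does not always bring better accuracy.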